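Split-intein luciferase screens are meant to find proteins that bind each other. Each pair's light output is divided by a measure of expression, but background can grow more slowly than that measure, so abundant true partners sink in the ranking.

Blots mislead similarly when phosphorylated GSK3β is divided by total GSK3β. The inhibitor CHIR99021 can reduce the total, by an unexplained route, mimicking increased phosphorylation. Neither divisor behaves as the calculation requires.

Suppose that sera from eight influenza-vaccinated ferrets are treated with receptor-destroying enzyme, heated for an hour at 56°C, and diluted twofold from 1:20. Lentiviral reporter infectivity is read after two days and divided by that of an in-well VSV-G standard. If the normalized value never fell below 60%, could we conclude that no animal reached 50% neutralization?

Here too only a quotient is reported, and losses above and below the line cancel. Serum acts on the standard as the drug acts on total kinase, at least arithmetically: a target at 30% over a standard at 50% gives 60%. Responders could thus be called failures.

Ferret sera can neutralize VSV-G nonspecifically after both treatments, for reasons unknown, so the conclusion is unsafe. Plot each reporter separately against its no-serum wells. If VSV-G dips, use the undivided target curve and judge specificity with paired pre-immune sera. For later runs, validate the envelope by species, beginning with RdPro for ferrets and either for mice, and require near-100% infectivity throughout the dilutions.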